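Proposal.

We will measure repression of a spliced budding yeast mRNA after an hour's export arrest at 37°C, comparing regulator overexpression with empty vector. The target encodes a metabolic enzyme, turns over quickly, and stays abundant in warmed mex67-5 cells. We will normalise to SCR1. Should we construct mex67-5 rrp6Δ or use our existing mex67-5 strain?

Review. Heat's transient repression of ribosomal protein genes is the familiar objection, but your target isn't one.

More relevant is that your baseline receives a strong treatment, which could hide repression if it lowered the readout itself. A supposedly neutral insert in a splicing reporter can do that, suppressing a site so that real suppressors seem idle. With export arrest, the nuclear exosome can strip the control of mature mRNA, although labs report this inconsistently and it needs checking for each target.

Your target's abundance under arrest answers that check. There is room to see a fall, so use the existing strain. Harvest both cultures together, and report one minus the ratio of normalised spliced RNA in overexpressing cells to that in controls.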